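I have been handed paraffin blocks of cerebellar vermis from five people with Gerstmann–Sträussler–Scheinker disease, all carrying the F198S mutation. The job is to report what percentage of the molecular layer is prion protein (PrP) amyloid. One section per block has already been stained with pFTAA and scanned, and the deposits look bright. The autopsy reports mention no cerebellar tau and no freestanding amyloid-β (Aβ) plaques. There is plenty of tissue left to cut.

A quick threshold could give me a percentage containing almost no PrP amyloid. In F198S cerebellum, pFTAA can leave genuine cores dark and light a surrounding rim, probably Aβ. Those autopsy reports do not exclude such rims, and my total could err in either direction.

So I need to find the cores without pFTAA. For each person, I will stain neighbouring sections with thioflavin S, pFTAA, an Aβ antibody and a mid-region PrP antibody, since terminal antibodies miss cores. Formic acid stays off the dye sections, and known pFTAA-positive tissue goes into the run to expose failed staining.

I will score cores and rims separately. Unless pFTAA reproduces the thioflavin-positive, PrP-positive cores, I will measure with thioflavin S. That also binds Aβ, so I must check my masks against both immunostains and trim away rims. Load is then 100 × confirmed core area / sampled tissue area. Total PrP staining gets its own column because it includes diffuse deposits.

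The evidence for rims being Aβ is thin, so I will double label any I find.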